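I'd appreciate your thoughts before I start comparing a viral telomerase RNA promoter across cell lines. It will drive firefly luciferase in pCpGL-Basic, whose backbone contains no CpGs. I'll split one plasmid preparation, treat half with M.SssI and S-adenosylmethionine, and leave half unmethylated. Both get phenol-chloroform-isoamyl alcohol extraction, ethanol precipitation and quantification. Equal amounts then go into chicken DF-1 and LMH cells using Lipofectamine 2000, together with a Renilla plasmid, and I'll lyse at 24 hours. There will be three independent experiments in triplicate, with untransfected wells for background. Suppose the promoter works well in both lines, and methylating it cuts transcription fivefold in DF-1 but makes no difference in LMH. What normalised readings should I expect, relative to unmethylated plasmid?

Let's follow the plasmid from the tube to the lysate. First it sits with M.SssI, which methylates CpGs. The backbone and its luciferase gene offer none, so the marks land only on our insert. Could the plasmid be damaged along the way, or enter cells less well? The Renilla plasmid never sees the enzyme, so it would not correct for that. But M.SssI does not cut DNA, phenol strips off the protein, and precipitation removes most of the cofactor. Both halves get the same cleanup and are measured afterwards. To mimic fivefold repression we would have to lose about 80% of the functional plasmid, far beyond the slight nicking expected from an incubation, and that loss should show in both lines.

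Next the plasmid meets Lipofectamine, which binds its phosphate backbone. The methyl groups leave that charge unchanged, so both versions are packaged and taken up alike. Over the following hours, some copies escape the endosomes, reach the nucleus and acquire chromatin, and each cell's proteins respond to the promoter as we have supposed.

Is it still methylated when we lyse? The plasmid is not expected to replicate in these cells, so division does not dilute the marks on each molecule. Active removal would have to clear a large share of the copies early on to hide the effect, which is unlikely within 24 hours. Meanwhile, luciferase builds up from the same coding sequence in both versions, so light tracks transcription, and a strong promoter keeps us well above background.

We subtract background, divide firefly by Renilla, and set unmethylated plasmid to 1 within each line, which cancels their different transfection efficiencies. We should then read about 0.2 for methylated plasmid in DF-1 and about 1.0 in LMH. The plan stands, with the usual HpaII protection digest to confirm complete methylation before we transfect.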